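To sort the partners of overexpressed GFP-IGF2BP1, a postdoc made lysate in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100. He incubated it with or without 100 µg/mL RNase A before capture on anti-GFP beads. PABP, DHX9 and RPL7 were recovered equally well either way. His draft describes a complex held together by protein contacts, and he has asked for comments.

The only digestion took place at 150 mM NaCl. At that concentration some messenger ribonucleoprotein particles withstand even this dose, apparently because packing shields their RNA. Bridged partners then look RNA-independent. He needs to raise the salt during digestion itself.

1. Prepare lysate in the same buffer with protease inhibitors, pre-clear it, and dispense six 900 µL portions.
2. Add 3, 63 or 93 µL of 5 M NaCl to two tubes each, giving 150, 450 and 600 mM in a final 1 mL.
3. Add RNase A to a final 100 µg/mL in one tube per pair and buffer to the other, and bring all to volume.
4. Incubate identically. Thirty minutes at 25 °C is an unvalidated starting point, so measure surviving RNA and adjust, because salt also affects the enzyme.
5. Immunoprecipitate, wash identically, and blot for bait and partners.
6. For each concentration, calculate retention as (partner/bait with RNase) divided by (partner/bait without RNase), over about four independent experiments.

He should favor the highest salt at which the undigested sample retains each partner. Retention that falls only at high salt indicates a protected RNA bridge, whereas release everywhere indicates an accessible one. Loss from salt alone calls for an intermediate concentration and may leave the partner unclassifiable. Retention throughout suggests protein-mediated association, especially if another partner leaves in the same tube, but does not prove direct contact. Persistent PABP needs checking with RNase I, since RNase A cuts poly(A) poorly.

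As a cross-check, he can run sucrose gradients after low- and high-salt digestion, where released bait should shift to lighter fractions. Around 25 mM salt, RNase A can instead drag bait into heavy material, which blotting for the enzyme helps detect. Resistance to 30 mM EDTA or 1 mM puromycin argues against translating ribosomes holding the particle together.

Evidence for this protection is narrow and no universal salt threshold is known, so his own series must decide.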